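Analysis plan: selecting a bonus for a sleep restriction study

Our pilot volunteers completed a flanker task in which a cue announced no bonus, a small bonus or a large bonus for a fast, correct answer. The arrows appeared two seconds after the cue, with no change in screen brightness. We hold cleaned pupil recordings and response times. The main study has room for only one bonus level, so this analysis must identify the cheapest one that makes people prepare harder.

Bonus selection will rest on dilation rate. Effort appears to arrive just before the target and the pupil lags, so mean size against a pre-cue baseline could make an effective bonus look useless.

For each participant and bonus level, we will regress average pupil size on time from −700 to +300 ms around arrow onset. Because this window is provisional, we will first fix its start where the trace pooled across conditions begins its final rise. We will choose the smallest bonus whose slope reliably exceeds the no-bonus slope, reporting size secondarily.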